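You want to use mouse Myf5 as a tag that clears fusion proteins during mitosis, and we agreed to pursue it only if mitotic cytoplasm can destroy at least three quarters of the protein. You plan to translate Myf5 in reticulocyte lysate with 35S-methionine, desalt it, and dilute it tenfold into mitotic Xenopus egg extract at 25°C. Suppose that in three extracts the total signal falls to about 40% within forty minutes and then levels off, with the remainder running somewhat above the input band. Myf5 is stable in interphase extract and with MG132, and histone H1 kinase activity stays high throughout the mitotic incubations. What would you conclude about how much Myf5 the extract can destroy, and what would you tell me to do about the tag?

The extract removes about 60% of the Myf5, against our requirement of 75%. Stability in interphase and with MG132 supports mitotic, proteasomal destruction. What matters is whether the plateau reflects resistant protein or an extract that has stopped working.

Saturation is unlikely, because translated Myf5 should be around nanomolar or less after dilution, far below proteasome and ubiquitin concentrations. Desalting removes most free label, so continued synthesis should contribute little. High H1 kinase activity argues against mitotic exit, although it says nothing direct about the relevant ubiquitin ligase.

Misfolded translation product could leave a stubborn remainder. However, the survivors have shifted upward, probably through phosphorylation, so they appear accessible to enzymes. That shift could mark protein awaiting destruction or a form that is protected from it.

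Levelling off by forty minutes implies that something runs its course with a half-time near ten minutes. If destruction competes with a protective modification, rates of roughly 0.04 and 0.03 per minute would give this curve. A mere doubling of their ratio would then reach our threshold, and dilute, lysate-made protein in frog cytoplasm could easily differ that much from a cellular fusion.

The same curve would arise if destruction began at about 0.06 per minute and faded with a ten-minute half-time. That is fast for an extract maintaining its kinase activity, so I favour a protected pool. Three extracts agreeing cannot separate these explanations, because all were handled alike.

They also all received lysate-made substrate, so was that protein unmodified at time zero? Reticulocyte lysate is cytoplasm with active kinases and ATP, and Myf5 sits in it throughout translation. Desalting does not remove attached phosphates. The input band could therefore already be partly phosphorylated.

If protection requires many phosphates, such molecules would need fewer additions to reach safety and would spend less time exposed to destruction. Our preparation would then be setting part of the ratio I just estimated. This is a risk that I cannot size from the curve, and phosphates added early could also help destruction, so it needs a direct test.

I would tell you that the extract destroys at least 60%, that this may well be an underestimate, and that you should keep the tag under consideration. Split one translation, treat half with bead-bound alkaline phosphatase, and give the other half plain beads. Remove the beads on the desalting column so that phosphatase cannot disturb the extract. Run both in the same mitotic extracts, summing all bands, and apply our threshold to the dephosphorylated protein. I expect it to shift later and be destroyed more completely, though I cannot promise that it will reach 75%.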